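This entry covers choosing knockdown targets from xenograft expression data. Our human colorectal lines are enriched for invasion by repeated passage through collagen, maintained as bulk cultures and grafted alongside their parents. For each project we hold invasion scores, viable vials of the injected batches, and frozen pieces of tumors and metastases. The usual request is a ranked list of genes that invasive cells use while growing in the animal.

1. Postpone ranking until you know which cells built each lesion. Even a stably invasive culture can yield tumors made almost entirely of residual parental-like cells, so your list could describe the wrong population.

2. Thaw the vials and identify a heritable distinction, using DNA content and copy number. Profile sorted peaks individually, because bulk DNA hides mixtures.

3. Divide selected-type cells by all human tumor cells in the injected batch and in every lesion, then compare the fractions. Omit mouse nuclei, since variable stroma would distort the comparison.

4. Check a second marker, because selected cells that lost chromosomes could resemble the parent in DNA content.

5. Rank genes using lesions dominated by the selected population, or nuclei sorted from mixed lesions, against similarly prepared parental controls. Only these samples reflect the cells of interest.

6. If that population is scarce everywhere, purify it, confirm invasion and graft again, since it may still grow alone. If no marker exists, label the list as coming from tumors of unknown composition.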